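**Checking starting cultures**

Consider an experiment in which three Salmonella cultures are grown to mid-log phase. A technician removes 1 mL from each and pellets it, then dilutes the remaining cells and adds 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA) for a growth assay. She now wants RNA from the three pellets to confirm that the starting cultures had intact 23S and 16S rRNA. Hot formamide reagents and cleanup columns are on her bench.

The usual approach is hot formamide lysis followed by column cleanup, and its flaw appears in cells that have been exposed to Tat-PNA. Their 23S and 16S bands can show a pronounced shift in apparent size, whether the PNA is targeting or scrambled. Such cells call for mild lysozyme lysis and validation with each intact conjugate, since free Tat and other carriers may reveal nothing.

Here, however, the pellets were collected before the conjugate was added. They contain untreated cells, so the technician can use her routine procedure.

1. Resuspend each pellet in 100 μL of 95% formamide containing 18 mM EDTA, 0.025% SDS and 1% 2-mercaptoethanol. Work in a fume hood and vortex thoroughly.
2. Heat at 95°C for 7 minutes to release the RNA.
3. Centrifuge at 16,000 × g for 5 minutes at room temperature. Transfer the supernatant without disturbing the debris.
4. Add 3.5 volumes of RLT buffer, followed by 1.5 times the resulting volume of absolute ethanol. This gives 60% ethanol, which helps retain small RNAs.
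5. Pass the mixture through a miRNeasy column in successive loads, wash as the manufacturer directs, and elute in RNase-free water.
6. Measure the concentrations and heat equal amounts, between 60 and 100 ng, in denaturing loading buffer.
7. Separate the samples on a 6% polyacrylamide gel with 7 M urea, beside a ladder and RNA known to be intact. Stain with SYBR Gold.

She can read the gel in the ordinary way. Distinct 23S and 16S species matching an intact Salmonella reference indicate good RNA. The reference should come from the same strain, because Salmonella naturally processes its 23S rRNA into fragments. Fading large bands with extensive smearing beneath them suggest degradation. These pellets need no comparison of lysis methods.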